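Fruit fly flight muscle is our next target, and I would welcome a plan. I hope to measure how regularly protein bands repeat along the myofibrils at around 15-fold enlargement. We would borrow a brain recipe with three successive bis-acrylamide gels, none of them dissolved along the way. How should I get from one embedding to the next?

Earlier gels stay reactive, and quenching between castings improves fidelity in mouse brain, by bench observation rather than measurement. In muscle it is untested, so assume neither benefit nor safety. Halve several first gels. Before each later casting, give one half 0.2% ammonium persulfate and 0.2% TEMED in water for 2.5 hours at 37 °C, and the other equally warm water. Wash both in water, warm for 30 minutes and then at room temperature. Score final distortion and myofibril continuity blind, and adopt the quench if treated halves look better.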